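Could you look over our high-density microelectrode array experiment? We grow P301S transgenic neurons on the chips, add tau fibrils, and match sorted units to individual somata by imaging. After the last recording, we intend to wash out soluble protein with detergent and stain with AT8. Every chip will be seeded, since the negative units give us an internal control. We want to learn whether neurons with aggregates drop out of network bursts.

Leave some P301S chips unseeded, and add wild-type chips with and without seeds. Your wash could conceal widespread early pathology among the negative units. If half were equally impaired, you would see half the real effect. That staining pattern has little replication, and labs disagree on whether seeding changes activity, so test both.

First fix spare seeded and unseeded P301S cultures in 4% paraformaldehyde without detergent. Then permeabilise and label AT8 and neurons.

If AT8 tells them apart, process the chips identically, extracting only sister cultures. Image somata and neurites at fixed settings and try cutoffs at the unseeded 95th to 99th percentiles. Without seeing the spikes, sort cells into inclusion-bearing, early-pathology and apparently unaffected groups. Plot burst participation against AT8 burden too.

If both stain strongly, drop the early group and call inclusions blind with MC1, pFTAA or extraction.

Compare groups within chips across cutoffs, then check negative units against unseeded P301S units. Reduced bursting there could arise from unseen pathology or from the network, so it would not prove a non-cell-autonomous effect.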